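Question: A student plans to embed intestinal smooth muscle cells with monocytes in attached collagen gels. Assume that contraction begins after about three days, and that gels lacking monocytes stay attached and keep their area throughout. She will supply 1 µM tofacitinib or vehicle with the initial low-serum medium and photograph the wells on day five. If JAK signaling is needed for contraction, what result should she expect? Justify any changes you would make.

Model answer: Smooth muscle cells might be expected to shrink the gels unaided, but the stable monocyte-free gels exclude that complication.

The prediction hinges on the distance between treatment and outcome. During a long latent period, the signals that launch a response may give way to others that carry it out. An inhibitor supplied at the launch is not guaranteed to reveal the later requirement, so a necessary pathway can appear unnecessary.

Here, three days separate the dose from the first movement. In the related fibroblast–monocyte gel, tofacitinib at this concentration is ineffective at 0 h but prevents most contraction when introduced at 24 h. A TGF-β receptor inhibitor shows the converse. A succession of signals doesn't by itself explain the early failure, whose cause is unknown, so its occurrence with smooth muscle is only a suspicion. Nevertheless, her treated gels could contract fully even if JAK is required, and she might wrongly reject her hypothesis.

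She should test addition time directly. After charting onset in untreated co-cultures, she should dose separate sets at points across the lag, such as 0, 24 and 48 h. Each set should remain unexposed until then and receive drug in its existing medium, with vehicle given to the others. Repeated dosing from the start may not be equivalent, because early exposure could itself change the cells. If the suspicion is right, a delayed set should contract less than both the early and vehicle sets. If none does, she should verify phospho-STAT3 suppression in parallel gels before trusting the negative.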